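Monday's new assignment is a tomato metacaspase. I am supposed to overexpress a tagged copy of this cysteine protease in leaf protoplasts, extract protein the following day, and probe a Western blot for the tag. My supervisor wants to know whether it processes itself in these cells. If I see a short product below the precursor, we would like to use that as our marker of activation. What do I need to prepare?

The usual approach is to call the short product self-processed, but its size cannot tell me which enzyme made it. In melanoma cells, the overexpressed calpain-3 variant hMp84 gives much the same fragments with its active site disabled. For my tomato protein the origin is open, so I need the matched control. I will change its catalytic cysteine to serine, sequence the construct, and transfect mutant, wild type and empty vector into one batch of protoplasts. I will compare them on one evenly loaded gel and reject any shared band as an activation marker.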